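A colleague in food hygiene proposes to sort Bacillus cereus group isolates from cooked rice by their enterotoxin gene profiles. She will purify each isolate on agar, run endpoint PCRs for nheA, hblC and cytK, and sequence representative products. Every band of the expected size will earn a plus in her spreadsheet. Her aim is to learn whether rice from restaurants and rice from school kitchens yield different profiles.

The plan needs a check on how much template lies behind each plus, since one wrong plus moves an isolate into a different profile.

The concern comes from coagulase-negative staphylococci. There, faint enterotoxin bands of correct sequence arise from targets a thousandfold to millions of times less abundant than in carriers, and five single-colony passages do not always clear the trace. Whether Bacillus from rice behaves this way is an open question, but her purification and sequencing would not tell her. One qPCR plate is a sensible way to look.

She should choose a few positives for each gene, covering weak and strong bands, and prepare new extracts. Each needs duplicate reactions on 100 ng of DNA for the target and for a single-copy chromosomal gene, such as rpoB, with primers suited to Bacillus. The plate also needs a genome-verified carrier, a strain lacking the target, an extraction blank and a reaction without template. Target signal in any of the last three calls for a cleanup and a new run. The isolates' rpoB should amplify normally.

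The decisive calculation is to subtract the rpoB Cq from the target Cq, and then subtract the corresponding difference for the carrier. An answer near zero or lower supports a plus. An answer of about ten or higher, equivalent to at least a thousandfold shortfall, does not, and nor does an undetectable target. Anything intermediate should be repeated from several separate colonies.

These boundaries are borrowed from staphylococci, so she should plot her values and turn to whole-genome sequencing if they fail to separate. If weak and strong bands alike reach carrier level, that supports her gel scoring. If any fall far short, every positive needs measuring.

The sampling can go ahead, with this plate to be run before she assigns profiles or compares kitchens.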